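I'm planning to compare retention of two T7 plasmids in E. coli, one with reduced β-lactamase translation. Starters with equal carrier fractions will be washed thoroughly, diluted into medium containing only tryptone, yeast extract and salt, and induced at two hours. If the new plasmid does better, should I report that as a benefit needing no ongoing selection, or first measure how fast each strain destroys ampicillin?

Best answer: Altering a resistance marker can change both how long a drug lasts and how hard the cell works, and then it's easy to thank the wrong one. With β-lactamase in induced cultures, people tend to credit prolonged selection for a gain that also appears without ampicillin.

That confusion requires some drug in the flask, though. Your medium has none, and washing removes carryover. However differently the strains degrade ampicillin, it can't explain a gap that opens during this experiment.

Take your first option. Count colonies at induction, every few hours and overnight, on plain agar and on selective agar that recovers both constructs fully. Report the difference in retention as independent of selection, and if you suggest lower burden as the reason, keep the word "probably".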